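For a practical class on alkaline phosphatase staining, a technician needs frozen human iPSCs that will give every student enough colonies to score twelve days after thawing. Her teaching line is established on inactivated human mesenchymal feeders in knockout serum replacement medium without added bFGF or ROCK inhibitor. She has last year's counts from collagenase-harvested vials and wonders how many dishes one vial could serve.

The telling detail is human mesenchymal feeders without bFGF, where the customary preference for clumps can reverse.

Dishes served = pieces frozen × chance of founding a colony ÷ colonies wanted per dish. Breaking clumps into cells raises the first term enormously, so the total can rise even when the second falls.

She should therefore freeze a strained Accutase single-cell suspension in DMSO and thaw onto the same feeder type. Adding bFGF would depress recovery. The gain is poorly established, so she should rehearse with one equivalent vial of each preparation and compare total colonies.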